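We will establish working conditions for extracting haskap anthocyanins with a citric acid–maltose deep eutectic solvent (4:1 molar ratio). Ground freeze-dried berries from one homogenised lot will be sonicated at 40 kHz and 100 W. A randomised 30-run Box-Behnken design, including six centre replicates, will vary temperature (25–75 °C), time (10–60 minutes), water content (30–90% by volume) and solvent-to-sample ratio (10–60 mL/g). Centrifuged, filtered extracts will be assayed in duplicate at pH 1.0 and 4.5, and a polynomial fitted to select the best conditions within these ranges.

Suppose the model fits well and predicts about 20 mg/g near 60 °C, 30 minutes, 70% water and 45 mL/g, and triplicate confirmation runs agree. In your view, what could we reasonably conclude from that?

Let's put the claim on the board first: we want good working conditions for this solvent within these ranges. The predicted optimum lies inside all four ranges, the model fits, and fresh runs reproduce it. About 20 mg/g is also plausible for freeze-dried haskap.

Now we might worry that we stopped at 90% water, so plain or acidified water could do just as well. It could, and at 70% water the eutectic's hydrogen-bond network is largely disrupted, leaving something close to an aqueous solution of citric acid and maltose. But that matters only if we claim the solvent beats water or works through a special eutectic mechanism. However well water performed, it would not change which of our tested settings works best.

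Next we ask whether the assay could have shaped the surface, since carried-over citric acid can lower the pH 4.5 buffer and make the absorbance difference too small. Our optimum gives about 0.44 g/L of pigment, so we dilute roughly thirtyfold or more, leaving around 50 mM citric acid against the usual 0.4 M acetate. That might lower the pH by a few tenths, where the pigment is still mostly colourless, costing a few percent. The most concentrated solvents would suffer more, so a pH reading in those cuvettes is worthwhile. It could nudge the fitted water optimum, but is unlikely to overturn the working region.

We can therefore conclude that about 60 °C, 30 minutes, 70% water and 45 mL/g are confirmed, near-optimal working conditions within the ranges studied, giving about 20 mg of monomeric anthocyanin, as cyanidin-3-glucoside equivalents, per gram of this lot with this sonicator. Nearby settings will probably perform similarly. Claims of complete recovery or superiority over other solvents would need their own comparisons, but the optimisation has done its job.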